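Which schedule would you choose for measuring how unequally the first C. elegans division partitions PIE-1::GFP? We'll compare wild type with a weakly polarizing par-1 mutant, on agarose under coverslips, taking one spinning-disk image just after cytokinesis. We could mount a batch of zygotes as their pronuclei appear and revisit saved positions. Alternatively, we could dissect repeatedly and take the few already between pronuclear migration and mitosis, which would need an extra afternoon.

Although both schedules end at the same stage, they differ in where the decisive early events take place: in the animal, or under experimental constraint. Constraints that leave a sturdy process intact can derail a feeble one, perhaps because it has no alternative route. Putting the control through the same procedure doesn't correct for that.

With batching, your embryos would establish polarity while squashed against the pad. Wild type usually manages, but weak par-1 zygotes can become inconsistent, and you might blame the mutation for erratic PIE-1 inheritance that the mount introduced. I'm extrapolating from one allele, and can't predict a direction. A comparison of means and spreads under the two schedules would show whether your readout is affected.

I'd spend the extra afternoon, so that polarization happens in the uterus. Prepare each 2% pad before cutting the worms, note when the coverslip makes contact, and stage straight away in transmitted light. For both genotypes, the maternal pronucleus must by then be travelling toward the paternal one, or the zygote must be further along. If you see only two stationary, separate pronuclei, or can't tell, leave that embryo and dissect again.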